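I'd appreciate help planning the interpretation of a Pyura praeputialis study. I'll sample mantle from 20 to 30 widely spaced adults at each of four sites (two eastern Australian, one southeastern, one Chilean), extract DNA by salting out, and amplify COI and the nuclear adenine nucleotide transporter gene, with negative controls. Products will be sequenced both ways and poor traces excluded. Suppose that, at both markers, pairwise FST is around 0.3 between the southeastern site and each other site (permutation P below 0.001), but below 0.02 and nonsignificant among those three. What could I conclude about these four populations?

Chance sampling of haplotypes is the first consideration, since 20 to 30 adults give only approximate frequencies. However, sampling noise in FST at this size is roughly a few hundredths, and the permutation test already accounts for it. It would need to be about ten times larger, and single out the same site at two independently inherited markers, to explain 0.3. Wide spacing also makes a sample dominated by one family unlikely.

Amplification errors might not cancel between sites, because a local primer-site variant could hide nuclear alleles or cause one lineage's traces to be discarded. Producing this pattern would require substantial, site-specific losses at both markers. With the same tissue and methods throughout, that is unlikely, and the exclusion counts would help reveal it.

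The sites also differ in history. Reading low FST as ongoing migration assumes that drift and gene flow have reached a balance, whereas the Chilean population is regarded as a recent introduction from Australia. A large founding group could retain its source's frequencies for many generations without further exchange. This limits the explanation of the similarity without undermining the measurement.

The supported conclusion is that the southeastern population is strongly differentiated, consistent with restricted gene flow, while the two eastern populations and the Chilean one are indistinguishable at these markers. That fits a Chilean origin from eastern Australian stock rather than the sampled southeastern population. It does not identify the exact source, demonstrate present trans-Pacific exchange, or establish a separate southeastern species.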